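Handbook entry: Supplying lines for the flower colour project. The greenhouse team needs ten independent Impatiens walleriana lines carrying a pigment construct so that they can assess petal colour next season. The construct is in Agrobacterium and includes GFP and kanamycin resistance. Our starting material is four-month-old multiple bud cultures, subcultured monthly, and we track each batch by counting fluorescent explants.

1. Reserve six days for co-culture, because the supply of lines depends on it. The standard two or three days leaves this tissue with few transformed shoots or none.
2. Soak 5 mm clusters for 30 minutes in bacteria at OD600 0.5 in half-strength MS, pH 5.4, with 30 g/L sucrose and 200 µM acetosyringone, which induces gene transfer.
3. Remove the suspension and put ten clusters in each 100 mm dish on filter paper with only 40 µL of inoculation medium. Omit agar, since low moisture is what restrains the bacteria for up to ten days.
4. Incubate in darkness at 24°C for all six days, checking for drying and overgrowth. This timing rests on limited evidence, so compare durations for any new cultivar.
5. Transfer to bud multiplication medium with 50 mg/L kanamycin to select shoots and 250 mg/L carbenicillin to suppress bacteria. Allow five to eight weeks, elongate under the same selection, and root at 35 mg/L kanamycin.
6. Deliver only uniformly fluorescent plants with confirmed integration. Count one line per starting cluster, because sibling shoots may share an event.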